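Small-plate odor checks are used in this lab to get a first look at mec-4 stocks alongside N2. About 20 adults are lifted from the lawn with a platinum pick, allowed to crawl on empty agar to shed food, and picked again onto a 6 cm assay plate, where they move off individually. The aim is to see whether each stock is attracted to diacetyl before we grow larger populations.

Washed mec-4 worms clump for about 15 minutes and need to disperse before meeting odor. These worms are picked and already separate, so proceed normally.

1. Apply odorant and solvent, each with azide, at transfer, because both strains can start immediately.
2. Incubate the strains together for the usual hour at 18–22°C, so that exposure matches.
3. Count paralyzed worms at both spots and calculate (odor − control)/(odor + control), so that stragglers do not dilute the score.
4. Repeat on several plates, because 20 animals give a very noisy estimate.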